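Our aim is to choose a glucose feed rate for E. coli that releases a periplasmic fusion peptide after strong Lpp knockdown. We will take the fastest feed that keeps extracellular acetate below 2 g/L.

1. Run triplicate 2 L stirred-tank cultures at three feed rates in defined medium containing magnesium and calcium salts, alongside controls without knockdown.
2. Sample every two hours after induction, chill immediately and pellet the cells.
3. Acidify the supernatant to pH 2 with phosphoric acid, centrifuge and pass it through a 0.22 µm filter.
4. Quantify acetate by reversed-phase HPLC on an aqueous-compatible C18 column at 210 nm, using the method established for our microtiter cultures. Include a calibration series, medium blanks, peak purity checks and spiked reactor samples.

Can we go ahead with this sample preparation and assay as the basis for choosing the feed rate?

Strong Lpp knockdown loosens the outer membrane, so I expect this supernatant to contain periplasmic proteins, lipopolysaccharide and vesicles alongside the peptide. That is a dirtier sample than the microtiter method may have seen, and I need to consider whether the acetate reaching the detector still represents the broth.

Acidification will probably precipitate some of that material, which the second spin and filter will remove. Acetate should not go with it. At pH 2 it is almost entirely neutral acetic acid, which is very soluble and has little affinity for the pellet. Magnesium and calcium bind it only weakly, and their phosphates stay dissolved at this pH. Evaporation from cold, capped samples should be negligible.

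I also wonder whether fragile cells could burst during pelleting and inflate the reading. However, acetic acid already crosses membranes readily, and the cells occupy a small share of the volume. The limit of 2 g/L is about 33 mM, so released acetate or hydrolyzed acetyl phosphate is unlikely to shift the decision. Immediate chilling and separation limit further production or consumption in the tube.

Some peptide and small vesicles will pass the filter, and many things absorb at 210 nm. Peptides should generally be retained much longer than acetate on C18, leaving small organic acids as the likelier overlap. Medium blanks cannot reveal those, but the purity checks examine the real peak, and spiked reactor samples test recovery and peak shape in the real matrix. Spectral purity is imperfect for similar acids, though I see nothing here suggesting a hidden interference large enough to matter at this concentration. Serious column fouling should show up as changed retention or peak shape in those same samples.

Finally, an endpoint measurement could miss acetate that accumulates and is later consumed. Sampling every two hours should catch a sustained excursion, and triplicate reactors at each feed will show whether the margin below the limit is reproducible.

I am fairly confident that this preparation and assay are fit for choosing the feed rate, and I would go ahead as written.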